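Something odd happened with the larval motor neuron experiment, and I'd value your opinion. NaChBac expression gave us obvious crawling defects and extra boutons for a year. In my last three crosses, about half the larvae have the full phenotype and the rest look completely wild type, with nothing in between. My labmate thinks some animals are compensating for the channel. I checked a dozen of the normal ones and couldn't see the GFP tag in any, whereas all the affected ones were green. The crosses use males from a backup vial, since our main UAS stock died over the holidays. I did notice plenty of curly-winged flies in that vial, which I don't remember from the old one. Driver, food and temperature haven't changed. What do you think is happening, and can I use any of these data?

Your backup stock almost certainly carries the UAS insertion over CyO, a second chromosome balancer marked with Curly. A heterozygous father passes NaChBac to half his offspring and the balancer to the rest, and you can't see Curly in larvae. That explains the even split, the missing GFP and the new wing phenotype. Your old stock was presumably homozygous. Compensation would be expected to leave green larvae with milder defects, whereas your normal ones show no sign of expressing the channel.

To confirm it, sort about twenty green and twenty non-green larvae into separate vials and let them eclose. Provided the driver stock has no CyO, the non-green ones should emerge curly and any surviving green ones straight-winged. If wings and GFP don't track together, the backup may be a mixed stock, so cross single males to the driver and rebuild from those that transmit the insertion.

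Much of the data should be usable. Animals with a recorded GFP status can be analysed by genotype, comparing the green ones with your usual controls and noting the change of stock. For unscored animals, check saved images or fixed preparations for the tag, using anti-GFP if necessary. Leave out any you can't assign independently, because sorting by crawling or bouton number would be circular, and pooling them would dilute the effect. The non-green siblings are a useful extra comparison, but they carry a balancer, so keep your driver-only and UAS-only controls. Your previous year's results are unaffected.

For the next cross, use straight-winged males from the backup, which should be homozygous, and check that all their larvae are green. You can then establish a clean stock with straight-winged virgins, keeping two copies on different flipping schedules. If every fly is curly, that chromosome may carry a recessive lethal. In that case, select larvae by GFP before testing, rebalance over a CyO with a larval marker, or reorder the line.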